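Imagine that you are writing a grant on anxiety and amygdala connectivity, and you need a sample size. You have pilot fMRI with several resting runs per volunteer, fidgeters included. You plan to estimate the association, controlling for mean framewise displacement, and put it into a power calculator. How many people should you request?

Your answer inherits any bias in that estimate. Anxious volunteers might move more jerkily without moving more on average, and that could push it either way. So first measure each displacement trace's magnitude, skewness, frequency balance and Hurst persistence. Average across runs, standardize, take principal components, and check them against anxiety. Regress about five from connectivity. Can the features still predict what remains, using partial least squares with permutations? Then add more. Calculate sample sizes under both adjustments and budget cautiously, because halving an effect roughly quadruples the people you need.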